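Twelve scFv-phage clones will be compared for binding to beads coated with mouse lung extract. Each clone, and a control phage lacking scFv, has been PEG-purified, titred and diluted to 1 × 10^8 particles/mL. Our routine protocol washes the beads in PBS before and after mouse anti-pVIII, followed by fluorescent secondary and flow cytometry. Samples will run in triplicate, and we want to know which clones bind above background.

Each clone will be compared directly with the control at the same particle concentration, using the routine washes. Washing before anti-pVIII can mislead when untitred supernatants share one cutoff, because high producers leave more nonspecifically stuck phage and can resemble binders. In that setting, keeping free phage present during primary staining can steady the background. Here every well receives the same low concentration, so differences in production cannot affect the comparison, and the protocol needs no change.

We will incubate equal volumes of phage with equal amounts of beads, wash, apply anti-pVIII, wash again and stain with secondary. For each well, we will record the geometric mean fluorescence of 10,000 events. A clone's score will be its triplicate average divided by the control's triplicate average, reported with the spread among replicates.

A score of at least two will serve as a practical, arbitrary cutoff. Scores will not be interpreted as affinities, since antigen abundance and scFv display also influence brightness. Passing clones will be checked on lung sections.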